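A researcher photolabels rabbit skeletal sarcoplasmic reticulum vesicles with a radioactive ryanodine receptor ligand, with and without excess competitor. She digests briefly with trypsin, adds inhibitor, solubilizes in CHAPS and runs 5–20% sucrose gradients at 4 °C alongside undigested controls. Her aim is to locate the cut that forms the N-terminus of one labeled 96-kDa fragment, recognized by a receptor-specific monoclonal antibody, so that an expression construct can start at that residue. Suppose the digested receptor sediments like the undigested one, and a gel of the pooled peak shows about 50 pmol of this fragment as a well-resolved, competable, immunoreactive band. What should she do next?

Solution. The quantity needed is a single residue number. Apparent mass and antibody reactivity only place the fragment roughly within a subunit of about 5,000 residues, whereas a short sequence read from its amino end would fix the boundary. The question is whether this band can supply that read.

First, consider what else could be in it. Sarcoplasmic reticulum preparations contain abundant calcium ATPase and often glycogen phosphorylase, both running near 96 kDa and both invisible to the antibody. However, the nicked receptor still sediments as a tetramer of over two million daltons, far ahead of those proteins once solubilized. The other receptor fragments travel with it, but SDS separates them, and the band is well resolved. A minor comigrating piece would appear as a weaker second sequence, assignable against the known rabbit receptor.

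Next, consider the state of the terminus. Trypsin leaves a free amino group, which is what Edman chemistry requires. A fragment retaining the receptor's original, possibly blocked, terminus could give no signal, but the run itself is the quickest test of that small risk. The photolabel probably occupies only a fraction of the molecules and is unlikely to sit in the first few residues. Continued trimming during the spin is limited by inhibitor and cold, and the recovered band retains its size, label and epitope.

Finally, allow for losses. If half of the 50 pmol reaches the membrane and half of that sequences, the first cycles yield about 12 pmol, comfortably enough for ten to fifteen residues. Redigesting with trypsin for mass spectrometry would be less direct, because the original cut would then resemble every new one.

She should transfer the fragment to PVDF, stain and excise it, and submit it for Edman sequencing. This is very likely to give a unique match immediately after a lysine or arginine, and the first residue read is where her construct should start.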